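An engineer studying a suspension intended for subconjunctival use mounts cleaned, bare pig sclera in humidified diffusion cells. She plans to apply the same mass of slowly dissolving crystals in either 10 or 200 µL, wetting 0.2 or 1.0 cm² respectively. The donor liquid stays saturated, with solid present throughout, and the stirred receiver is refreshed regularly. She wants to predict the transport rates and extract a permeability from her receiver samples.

In a living eye, spreading a fixed dose of such crystals can reduce retinal delivery severalfold, possibly by exposing it to more conjunctival blood and lymph flow. This preparation is bare, excised sclera. It has no competing circulation, so the ordinary area-based treatment applies.

Begin with the donor mass balance. Drug leaves only by entering the tissue, and dissolution replaces what leaves, holding the dissolved concentration at the solubility Cs.

Next, apply Fick's law. Once tissue uptake has reached steady state, flux per unit area is P(Cs − Cr), where P is permeability and Cr is receiver concentration. Refreshing the receiver keeps Cr small, so flux is approximately P × Cs.

Multiply by the wetted area A. The cumulative transported amount Q then rises at dQ/dt = P × A × Cs. After the initial transient, Q = P × A × Cs × (t − L), where L is the lag time. Volume enters only through area, so the larger application should transport drug about 1.0/0.2, or five, times as fast.

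To obtain Q from the samples, multiply each receiver concentration by the receiver volume and add all drug removed at earlier samplings or replacements. Plot Q against time and fit the late, straight portion. Then calculate P = slope/(A × Cs). A slope in µg/s, area in cm² and solubility in µg/cm³ give P in cm/s. Use solubility measured at the experimental temperature, since undissolved crystals do not add to the driving concentration.

Finally, repeat with tissue from several eyes, matched for thickness, and verify that the wetted areas stay constant. Both applications should give similar permeabilities, although sideways diffusion at the edge can raise the small spot's apparent value somewhat. Report the mean and its uncertainty as scleral permeability. Choosing an injection volume for living animals would need a separate experiment.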